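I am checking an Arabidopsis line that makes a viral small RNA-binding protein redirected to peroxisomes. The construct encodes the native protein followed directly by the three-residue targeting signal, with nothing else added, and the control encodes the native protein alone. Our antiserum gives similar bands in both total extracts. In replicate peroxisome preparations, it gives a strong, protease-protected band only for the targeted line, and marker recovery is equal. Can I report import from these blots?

Yes, you can read these blots in the ordinary way. Immunoblots can understate import when the protein carries an HA tag, because such fusions may deliver RNA well yet scarcely be detectable in peroxisomes. Your construct has no epitope tag, so that concern does not arise. A reproducible, protected band that depends on the targeting signal, with matched expression and marker recovery, is good evidence of entry. Keep your current loading, show the total extracts and marker alongside the organelle samples, and report that the protein is imported.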